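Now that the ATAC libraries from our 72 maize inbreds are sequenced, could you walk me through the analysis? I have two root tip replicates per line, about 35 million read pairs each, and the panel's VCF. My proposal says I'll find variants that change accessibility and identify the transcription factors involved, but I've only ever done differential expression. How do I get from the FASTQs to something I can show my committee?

You'll build a count matrix as in differential expression, with peaks replacing genes, then test it against genotype to find chromatin accessibility QTLs (caQTLs).

Trim with fastp and align with BWA-MEM to the B73 version matching your VCF. Remove duplicates, organellar reads and alignments below MAPQ 30. Correct reference bias with WASP, since maize divergence can mimic closed chromatin. Check TSS enrichment, replicate agreement and sample identity against the VCF. Run two lines through first.

Call peaks with MACS, build a consensus set and count fragments with featureCounts. Sum replicates, since your sample size is 72, then normalize with edgeR and inverse normal transform each peak.

Use tensorQTL on variants within about 50 kb with minor allele frequency above 0.1, including three to five genotype PCs and around five accessibility PCs. Use permutations and 5% FDR, switching to a GEMMA kinship model if lines are closely related. Inbreds offer little allele-specific information, and peaks overlapping deletions need flagging.

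Score both alleles of lead variants inside their peaks with motifbreakR and JASPAR plants. Compare disruption with matched, nonassociated peak variants, and check that the better motif goes with greater accessibility. This identifies factor families, which root expression data can narrow. If only broadly active families appear, the mix of cell types may be diluting others. Try repeating the test within each cell type's peaks from a public maize root tip single-cell ATAC atlas, restricting both caQTLs and controls to those peaks.

For your committee, show a QC panel, caQTL counts, motif enrichments and two or three loci with coverage split by genotype.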